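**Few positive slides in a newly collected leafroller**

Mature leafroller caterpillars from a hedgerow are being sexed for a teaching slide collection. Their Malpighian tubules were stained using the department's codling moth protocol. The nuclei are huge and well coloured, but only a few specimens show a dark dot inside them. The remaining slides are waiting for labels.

**Possible cause:** The female's W chromatin dot can dwindle as nuclei become more polyploid. It stays prominent in codling moth, yet can vanish in mature larvae of the related *Lobesia botrana*. Your species might do either, or lack a W altogether, so good staining does not make a negative male.

**Remedy:** Label those slides "sex undetermined". Sex further mature caterpillars by their testes or ovaries. Alternatively, try third instars, trusting absence only once independently sexed females of that species and age reliably show the dot.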